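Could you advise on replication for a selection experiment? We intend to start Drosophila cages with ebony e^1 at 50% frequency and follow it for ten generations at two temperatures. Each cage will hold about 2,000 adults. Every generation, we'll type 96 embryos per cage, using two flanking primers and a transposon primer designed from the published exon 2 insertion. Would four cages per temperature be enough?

Drift is the first thing most people would ask about, but with populations that large it should be modest over ten generations.

Before counting cages, look at how alleles get counted. You will infer them from a published lesion, in a stock where that lesion hasn't been confirmed. When a mutant's DNA differs from its description, the assay makes the same mistake in every sample, and replication only makes the wrong figure more precise.

If your e^1 chromosome yields the supposed wild-type band, and no junction amplifies, the allele will seem absent. If a junction does amplify, homozygotes will pass for heterozygotes. A true frequency of 50% would then read as about 38% under random mating, which you could mistake for selection.

The exon 2 insertion annotated for e^1 can't be relied on, because homozygotes can give wild-type-sized products across it. Experience varies among labs and the cause is unknown. So run the flanking pair on your dark adults now, and abandon this design if the normal band appears. If your question concerns ebony loss generally, found the cages with e^11, outcrossed for about six generations, and type its confirmed deletion of roughly 500 bp. If it concerns e^1 itself, find a tightly linked polymorphism by sequencing the founder stocks. Validate either assay on all three known genotypes, and then choose cage numbers for the smallest frequency change you need to detect.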